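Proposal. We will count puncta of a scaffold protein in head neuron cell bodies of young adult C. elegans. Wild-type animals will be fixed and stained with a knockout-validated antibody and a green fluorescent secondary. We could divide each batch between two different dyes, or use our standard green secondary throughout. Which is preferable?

Review. Green puncta seen with a single label invite the question of whether that label assembled them, since an attached group can pull its carrier into clusters. In these neurons, mNeonGreen alone forms largely immobile foci, even at single copy, so its fusions require a tag-only control and comparison with monomeric EYFP.

For that to happen, however, the fluorophore must be present while the protein is free to move. Your animals are wild type and make no fluorescent protein. The dye arrives only after fixation has immobilised the scaffold, so it cannot have gathered it into puncta. Use the standard green secondary throughout, with your ordinary staining controls, and count as planned.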